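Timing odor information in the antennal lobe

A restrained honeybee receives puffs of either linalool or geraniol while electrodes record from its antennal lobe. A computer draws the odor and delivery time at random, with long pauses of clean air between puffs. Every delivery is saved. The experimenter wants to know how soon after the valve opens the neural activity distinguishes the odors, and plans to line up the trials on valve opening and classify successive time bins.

Alignment can mislead when an animal times an event itself and the analyst looks backward from it. The epochs are then selected by the animal's own state, and slow activity can produce an early rise in accuracy without forecasting the choice. Such questions require windows sampled independently of the action.

Here the computer sets both time and identity, and the question concerns activity after the stimulus. The bee's state has no influence on which epochs exist, so the planned analysis is appropriate.

Align the trials to valve opening and count spikes in short bins. Train a classifier at each bin and evaluate it on held-out trials. Permute odor labels to obtain a significance threshold, correcting for the number of bins tested. Permutation is a suitable null because the odors were randomly assigned. Avoid smoothing that carries later spikes into earlier bins.

Report the first reliably decodable time with its uncertainty, noting that it includes the odor's travel from valve to antenna. No model of the waiting-period dynamics is needed.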